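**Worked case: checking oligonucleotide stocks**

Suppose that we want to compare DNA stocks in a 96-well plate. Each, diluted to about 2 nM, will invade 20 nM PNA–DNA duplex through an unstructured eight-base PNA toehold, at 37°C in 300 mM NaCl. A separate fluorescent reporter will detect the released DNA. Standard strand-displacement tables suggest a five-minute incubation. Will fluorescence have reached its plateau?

The estimate treats a value obtained for one kind of molecule as a constant for its relatives. Any difference between them then vanishes from the prediction. Users of fluorescent redox sensors meet this when they give an enzyme-fused sensor the calibration midpoint of the free one, and calculate potentials that are too oxidizing.

Here the tables describe all-DNA reactions, which saturate near six toehold bases and 10⁶ M⁻¹s⁻¹. They overstate our rate. Fluorescence will still be climbing, and treating it as final would make the stocks seem dilute.

Displacement from PNA keeps accelerating through ten bases and only approaches 10⁵ M⁻¹s⁻¹, probably because PNA–DNA pairs resist exchange and warmth weakens toehold binding. Use ten bases, since stopping at eight may cost up to fourfold. For duplex concentration R, t90 ≈ 2.3/(kR) then gives 19 minutes optimistically, or 64 minutes at 3 × 10⁴ M⁻¹s⁻¹. Sequence can shift these estimates, so follow one stock every 30 seconds for two hours and confirm its endpoint independently before fixing the incubation.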